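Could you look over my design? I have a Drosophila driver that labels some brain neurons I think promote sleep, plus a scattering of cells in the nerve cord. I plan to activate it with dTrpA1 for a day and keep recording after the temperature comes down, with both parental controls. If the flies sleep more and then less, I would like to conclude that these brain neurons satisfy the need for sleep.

Add a version carrying tsh-Gal80 to suppress the cord expression. Your parental controls cannot tell you which labelled cells cause which phase, and the answer can differ between phases. In males in constant darkness, at least one driver keeps its sleep induction under tsh-Gal80 and loses its subsequent drop. That separation has not been established for other lines, females or light-dark cycles, so test under your own conditions.

Record both versions and their parents together, with a day at 22°C, 24 hours at 29°C and another day at 22°C. Verify suppression by imaging GFP in brain and cord, with and without Gal80, at the same settings. Subtract baseline, then compare the versions directly for the warm day and again for recovery.

Read the recovery result only if both gain similar amounts of sleep. An undiminished drop shows that cord expression is dispensable and leaves your hypothesis open. If the drop weakens or goes, write that tsh-Gal80-sensitive cells contribute, and leave it out of your argument about sleep need.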